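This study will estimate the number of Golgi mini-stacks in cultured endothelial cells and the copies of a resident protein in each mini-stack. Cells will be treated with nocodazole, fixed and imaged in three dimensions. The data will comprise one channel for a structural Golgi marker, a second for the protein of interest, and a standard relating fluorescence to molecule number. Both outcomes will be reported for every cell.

Images of this kind arise when microtubule loss breaks the Golgi ribbon into scattered pieces. Some pieces are single mini-stacks, while others appear to be stable dimers that light microscopy shows as one object. With a dimer fraction f and equal content per stack, the mean per object exceeds the mean per stack by a factor of 1 + f. In endothelial cells f may be near one half, leaving content 50% too high and counts a third too low. We will therefore normalize by estimated stack number.

1. We will segment the structural marker, leaving touching pairs joined.
2. We will record each object's long axis, L, and background-subtracted integrated protein intensity. Bent objects will be inspected as possible angled pairs.
3. We will establish the single-stack length, l, by electron microscopy where possible, starting from 0.6 μm. Images will be deconvolved before lengths are measured.
4. Each object will receive a count of n = max(1, round(L/l)). Counts above two will be examined for crowding or incomplete dispersal.
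5. Intensities will be converted to molecules. Each cell's stack count will be Σn, and its copies per mini-stack will be Σ molecules / Σn over the same objects.
6. The measured dimer fraction will accompany both outcomes.

For validation, we will compare the result with a monomer-only estimate and test whether dimers carry about twice the monomer signal. If they do not, we will review the classification and report the classes separately. We will flag short, doubly bright objects as possible end-on dimers, and show how the outcomes shift with l and the segmentation threshold.

Evidence for pairing is limited and varies among laboratories. Because length cannot distinguish a pair from one large stack, the analyst should verify a subset by super-resolution or electron microscopy before accepting the counts.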